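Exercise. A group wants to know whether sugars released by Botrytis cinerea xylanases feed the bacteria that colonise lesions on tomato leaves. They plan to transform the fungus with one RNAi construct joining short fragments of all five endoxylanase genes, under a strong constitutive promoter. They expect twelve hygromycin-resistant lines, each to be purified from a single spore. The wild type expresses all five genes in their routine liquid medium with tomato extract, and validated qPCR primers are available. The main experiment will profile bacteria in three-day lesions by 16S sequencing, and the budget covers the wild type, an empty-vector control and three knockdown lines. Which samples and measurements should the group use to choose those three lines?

The three chosen lines must make little xylanase in a three-day lesion, because that is where the bacteria will be sampled. Independent transformants usually silence to different degrees, and one construct need not suppress five genes equally, so all twelve deserve screening for all five transcripts.

Liquid culture is tempting because every gene is expressed there. Yet a leaf may induce those genes in quite different proportions, and a line that looks well silenced in a flask could retain plenty of the transcript that dominates during infection. Twelve lines and two controls, in triplicate, make only 42 samples, so screening lesions directly is manageable.

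Now consider what the qPCR will count. It amplifies any cDNA carrying both primer sites, and these lines strongly transcribe pieces of the very genes being measured. An amplicon lying within one of those pieces could make a good knockdown look poor. Validation on the wild type would not reveal this, but comparing primer positions with the construct will.

A low signal could also simply mean less fungus in the sample. Normalising to fungal reference transcripts deals with that, while tomato RNA should merely dilute the template. Mixed nuclei are a smaller concern after single-spore purification and continued selection.

Would sugar release be a more direct criterion? In a lesion, sugars also come from ruptured plant cells and other wall-degrading enzymes, while both fungus and bacteria consume them. Their concentration would therefore rank the lines poorly.

I would inoculate tomato leaves with all twelve lines and both controls, sample three-day lesions from three separate plants each, and measure all five transcripts against fungal references. Choose the three lines with the strongest consistent knockdown, giving most weight to the genes the wild type expresses most in lesions. Confirm beforehand that the amplicons lie outside the construct fragments, and record lesion diameter, since smaller lesions could alter the bacteria regardless of sugar supply. I am fairly confident in this selection, though reduced sugar release remains an inference.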